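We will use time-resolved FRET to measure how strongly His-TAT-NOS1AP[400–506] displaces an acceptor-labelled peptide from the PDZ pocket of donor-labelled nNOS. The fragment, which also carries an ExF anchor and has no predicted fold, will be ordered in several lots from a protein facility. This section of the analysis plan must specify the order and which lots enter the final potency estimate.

We will request native purification by an established lysozyme-based protocol. Overall nNOS binding will not qualify a lot, because denaturing preparations retain much of it while competing about thirtyfold more weakly for the pocket. For each lot, we will fit a competition constant from the FRET titration, using the tracer's dissociation constant measured with the same nNOS batch. Every plate will carry a native reference of the identical construct. Any lot made under denaturing conditions will also need an intact-mass check. Only lots matching the reference within assay repeatability will enter the estimate.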